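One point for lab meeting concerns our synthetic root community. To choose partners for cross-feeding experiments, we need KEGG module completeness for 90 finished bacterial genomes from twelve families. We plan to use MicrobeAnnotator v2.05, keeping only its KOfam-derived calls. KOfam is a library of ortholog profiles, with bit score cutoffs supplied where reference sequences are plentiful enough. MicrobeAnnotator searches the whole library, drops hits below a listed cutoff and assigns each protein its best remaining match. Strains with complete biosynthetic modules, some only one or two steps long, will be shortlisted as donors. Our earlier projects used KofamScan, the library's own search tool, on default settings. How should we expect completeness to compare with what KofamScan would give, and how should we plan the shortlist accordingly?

Sharing a profile library suggests that the two tools should give nearly identical completeness. Assembly gaps cannot separate them, since the genomes are finished and the input is the same. MicrobeAnnotator's additional databases could raise its scores, but those calls are being discarded. Provided modules are scored by the same rules, any substantial difference must come from how hits are accepted.

Keeping only the best match could lower completeness, because KofamScan can assign several orthologs to one protein when each passes its cutoff. A fused biosynthetic enzyme might thus lose a function. This effect is plausible, but confined to proteins with multiple qualifying hits.

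The cutoffs themselves raise a broader issue, as they exist only for profiles with enough reference sequences. From knowledge of the tool, default KofamScan makes no accepted assignment to a profile lacking one. MicrobeAnnotator, as described, searches every profile and removes hits below a listed cutoff. Where none is listed, that filter removes nothing. A weak match can therefore become a protein's best remaining hit, especially after stronger matches have failed their own cutoffs. Bacterial genomes contain many proteins without a confident ortholog assignment, so opportunities for such gains probably outnumber the losses.

Some extra calls may be correct, but they have passed no calibrated test. One spurious call can complete a one-step module or supply half of a two-step module. Selecting complete modules would then favour these errors, risking donors that cannot make the metabolite. Agreement across the twelve families would offer little reassurance, since a permissive profile could match in all of them.

The expectation is therefore higher completeness overall from MicrobeAnnotator, concentrated in modules containing profiles without cutoffs, with the largest jumps in short modules and occasional decreases elsewhere. The direction is fairly likely, while the size is unknown. The shortlist should be built after excluding profiles without cutoffs, before best matches are chosen, and recomputing completeness. Strains whose modules remain complete qualify as candidate donors, and those that depended on excluded calls count as unresolved.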